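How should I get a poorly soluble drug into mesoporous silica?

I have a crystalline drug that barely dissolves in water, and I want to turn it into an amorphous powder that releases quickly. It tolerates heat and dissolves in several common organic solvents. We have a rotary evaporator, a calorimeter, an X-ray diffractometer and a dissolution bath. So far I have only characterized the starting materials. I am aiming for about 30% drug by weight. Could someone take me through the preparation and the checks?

Best answer: The choice that matters most is to remove the solvent at its atmospheric boiling point, saving vacuum for final drying. The customary 40 °C under vacuum can leave crystals and markedly slow release, probably because a cool solution saturates before the drug has been adsorbed. A hotter bath under vacuum won't fix this, since pressure sets the temperature of the boiling liquid.

1. Pick a good solvent for the drug. Ethyl acetate suits fenofibrate, although solvent choice can matter less than temperature.
2. For 30% loading, dissolve 2.4 g of drug in 100 mL and add 5.6 g of silica.
3. Vent the evaporator, rotate at about 50 rpm and boil (77 °C for ethyl acetate) until no liquid is visible. Allow up to about 30 minutes.
4. Only then go below 10 mbar for 30 minutes, and check residual solvent. The best temperature for this stage is unsettled.
5. Examine fresh and stored powder by both calorimetry and diffraction, which can catch traces that calorimetry misses.
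6. Measure dissolution under non-sink conditions for two hours to catch precipitation. Nearly amorphous powders can release very differently.
7. Adjust the loading last. For fenofibrate in 16–19 nm pores, stay within 20–30%, since higher loadings risk crystals immediately or in storage.

This advice rests on fenofibrate and one silica at laboratory scale, and the effects of temperature and pressure have not been separated. Check your drug by making a 40 °C vacuum batch too. Calculate f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released across time points. A value below 50 means the profiles differ.

If you ever load a drug that degrades on heating, use a lower-boiling solvent or the highest temperature it tolerates.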